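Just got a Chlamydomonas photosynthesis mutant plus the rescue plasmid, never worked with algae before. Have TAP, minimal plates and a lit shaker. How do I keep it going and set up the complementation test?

Keep the mutant on TAP agar at 22 to 25 °C in darkness or very dim light. It can live on the acetate, while bright light may kill it or select suppressors. Restreak every three to four weeks and keep a backup slant. First confirm that it fails on minimal plates where a wild type, ideally its parent, grows.

Ask the sender whether the gene is nuclear, whether the strain has a cell wall, and which marker the plasmid carries. Chloroplast genes normally need a gene gun. For nuclear genes, electroporate walled cells or use glass beads for wall-deficient ones.

For beads, grow a shaded TAP culture at 120 rpm to about 2 million cells/ml and concentrate 100-fold. Vortex 300 µl with 0.3 g of sterile 0.5 mm beads and 1 µg of linearized plasmid for 15 seconds. Recover overnight in dim TAP, wash in acetate-free medium, and spread on minimal plates at about 50 µmol photons/m²/s. Include a no-DNA control to count revertants. If it gives many colonies, they may have multiplied before plating, since light can favor them even on TAP, so repeat from a retested single colony grown in the dark.

Expect colonies in two to three weeks. Confirm several by PCR and spot them beside mutant and wild type on both media, since expression varies between insertions. If none appear, or the mutant is leaky, select for the plasmid's antibiotic marker, if present, on TAP in dim light and screen a few dozen colonies.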